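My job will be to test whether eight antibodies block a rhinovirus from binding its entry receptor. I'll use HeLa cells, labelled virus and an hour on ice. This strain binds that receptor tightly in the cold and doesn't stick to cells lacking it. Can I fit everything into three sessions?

Before scheduling, I should ask whether I'm measuring a mere preliminary, which can stay normal while the real function fails. A designed protein can be well folded and still not bind. With cytomegalovirus, cold counts can miss an attachment block seen at 37°C, probably because they reflect a loose tether preceding receptor binding.

That explanation needs something other than the receptor to hold the virus on ice. My strain is held by the receptor itself, so the count measures what I'm asking about. Three cold sessions will do. Each gets all eight antibodies, buffer and an irrelevant antibody, and I'll compare the ratios to buffer across sessions.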